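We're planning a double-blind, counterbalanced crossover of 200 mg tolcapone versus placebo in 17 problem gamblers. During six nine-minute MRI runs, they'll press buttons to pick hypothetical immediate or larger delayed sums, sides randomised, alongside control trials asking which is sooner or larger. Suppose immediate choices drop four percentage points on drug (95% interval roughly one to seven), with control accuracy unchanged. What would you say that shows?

Once swallowed, tolcapone is absorbed, peaks in plasma at roughly two hours and declines with a half-life of two to three hours. A small fraction enters the brain and reversibly inhibits COMT, which should prolong dopamine signals, especially in prefrontal cortex. The first question is whether it is still acting when the choices are made. Six runs take about an hour, so a start one to two hours after dosing fits comfortably, even with positioning delays. Poor timing would tend to shrink a difference rather than create one.

Dopamine also influences movement and attention, so the drug might alter button pressing without altering preference. However, randomised sides prevent a hand bias from favouring delayed sums. Careless responding could pull choices towards 50%, but a four-point shift would require random answers on at least an extra 8% of trials, which should visibly reduce control accuracy.

The result would therefore show that a single 200 mg dose modestly shifts these gamblers towards larger, later hypothetical rewards, consistent with reduced delay discounting. The size is imprecise, from about one to seven points. Enhanced prefrontal dopamine is a plausible explanation, although the choices alone establish neither that mechanism nor any reduction in real gambling.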